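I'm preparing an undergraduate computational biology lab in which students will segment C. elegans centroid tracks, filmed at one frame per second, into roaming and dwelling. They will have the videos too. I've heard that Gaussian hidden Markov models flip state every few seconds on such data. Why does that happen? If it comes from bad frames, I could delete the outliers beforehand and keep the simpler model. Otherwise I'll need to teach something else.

The cause isn't known. The flipping itself is a matter of bench experience. Mathematically, one sufficiently extreme frame can overcome any fixed switching penalty under Gaussians, while Student's t with a shared covariance limits that frame's influence. So outliers are a possible explanation, but Gaussians might instead be following real pauses and reversals, which the t procedure would smooth over.

I therefore wouldn't build the class around deleting frames. Teach Student's t with three degrees of freedom, which gives bouts of a minute or two in this setup. With three movement features x, replace the Gaussian factor exp(−q/2) with (1+q)^(−3), where q = (x−μ)ᵀC⁻¹(x−μ) for state mean μ and covariance C. Pool C across states and fix the switching probability near Δt/τ, using τ = 86,400 s as a penalty.

Have students fit both emissions with identical features and settings, then watch the video at the switches. If they find real brief behaviors, let them add states or try τ = 300 s, which gives bouts of about half a minute. Use the t fit as the class default for roaming and dwelling.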